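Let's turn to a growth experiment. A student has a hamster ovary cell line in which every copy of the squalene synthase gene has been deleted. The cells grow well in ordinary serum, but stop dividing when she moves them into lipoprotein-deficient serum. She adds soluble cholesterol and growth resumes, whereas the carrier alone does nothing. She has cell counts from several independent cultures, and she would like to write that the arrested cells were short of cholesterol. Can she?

You would hesitate if she had shut the pathway down with 25-hydroxycholesterol. That compound represses SREBP-2 target genes, and added cholesterol can bring their expression back, so recovery might only mean that the inhibition was lifted. You would have to measure those transcripts in the rescued cells.

But her block is a deleted gene. No change in transcription can return the missing enzyme, so sterol synthesis stays off throughout the rescue. With the carrier ruled out, she can take the result at face value: cholesterol was limiting growth.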